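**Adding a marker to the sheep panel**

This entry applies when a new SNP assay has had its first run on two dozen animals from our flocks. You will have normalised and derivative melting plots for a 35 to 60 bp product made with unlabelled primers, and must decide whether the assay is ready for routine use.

1. Count heterozygote shapes before trusting automatic calls. Expect one, because extras can mean a primer mismatch is shifting curves toward the matched allele's homozygote.
2. Rerun unusual samples to exclude misloading, and hold their calls.
3. Sequence roughly 500 bp from each curve group, including homozygotes, which can conceal dropout. Use flanking primers, because assay primers overwrite variants.
4. Replace the assay if either binding site varies. Even 5' mismatches can delay one allele, although evidence there is sparse, so compare your reads with the curves.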